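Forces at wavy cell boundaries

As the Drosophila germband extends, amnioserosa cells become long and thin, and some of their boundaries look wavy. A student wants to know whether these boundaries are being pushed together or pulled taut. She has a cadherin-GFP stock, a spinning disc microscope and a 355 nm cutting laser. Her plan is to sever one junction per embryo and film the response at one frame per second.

She needs a second colour, such as histone-RFP, before she starts. In these flat cells a nucleus often extends past its own apical outline and under a junction. A shot that looks clean in GFP can strike it, and such strikes are associated with outward movement in a tissue that usually moves inward. She could therefore report tensed junctions that do not exist.

Measure how far damage spreads in pilot cuts. Immediately before firing, image down through the nuclei and select a site at least that far from all of them. Image them again afterwards, score hits blind to direction, and report those cuts separately. The mechanism is unknown, so check the association by tabulating hits against direction.

Map displacement by particle image velocimetry between one second before and five seconds after the shot. For vector v at p and a cut at c, cos θ = v·(c−p)/(|v||c−p|), and positive values are inward. Give speed and inward fraction per embryo, alongside uncut and known tensed controls.

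Outward movement suggests tension only if nuclei were spared. Support a compression claim by comparing wavy, straight and tricellular junctions and looking for bulging in live cross sections.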